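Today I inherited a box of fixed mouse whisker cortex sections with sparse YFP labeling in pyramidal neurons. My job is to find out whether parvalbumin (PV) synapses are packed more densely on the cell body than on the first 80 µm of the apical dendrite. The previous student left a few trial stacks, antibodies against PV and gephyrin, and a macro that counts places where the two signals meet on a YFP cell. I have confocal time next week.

Before using the macro, I need to ask whether it finds a synapse equally well in both places. It probably doesn't. I should expect no visible gephyrin at a fifth to a third of PV synapses on the cell body, and at only a tenth or so on dendrites. Suppose the true densities were equal and I kept 70% and 90%. I would report 0.7/0.9, or about 0.78, and invent a dendritic preference. Tightening the cutoff would probably make matters worse, and a gephyrin intrabody would still depend on the same scarce protein.

So the definition is what I must change. I could count every touch, but some boutons merely pass by. I need evidence from both sides of the synapse.

First, I'll stain for PV, synapsin and GABA-A receptor α1 alongside YFP. If I can fit gephyrin in, it will only describe synapses I have already accepted.

Next, I'll rewrite the macro to require a PV bouton that touches the cell, holds synapsin, and faces α1 on that cell's membrane. I'll begin with a maximum 3D gap of 0.15 µm between edges. Size and intensity cutoffs will come from background, and I'll move them both ways to see whether my answer holds.

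Then I need both error rates. Sliding the α1 channel out of register will give me accidental matches. For misses, I'll ask the electron microscopy facility about identifying a matched subset of synapses by ultrastructure, and see what fraction my rule finds on somata and on apical dendrites separately. I'll subtract the accidents, divide by the matching fraction, and normalize to surface area.

I can't skip that check. My expectations rest on few animals, and α1 isn't proven complete. If its coverage looks patchy, I'll try γ2.

Finally, I'll list raw and receptor-confirmed contacts for each cell and compartment. If they tell different stories, I'll examine marker coverage before claiming any biology.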